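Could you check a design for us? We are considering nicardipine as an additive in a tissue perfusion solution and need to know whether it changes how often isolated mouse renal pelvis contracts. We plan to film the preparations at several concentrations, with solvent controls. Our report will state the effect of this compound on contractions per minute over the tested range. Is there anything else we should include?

Your design answers your question. Extra blockers become necessary when someone uses a drug response to decide whether activity depends on L-type channels. In mouse renal pelvis, 10 µM isradipine reduces or abolishes contractions while the same concentration of nicardipine does little, so either drug alone would be a poor basis for that verdict. Your conclusion concerns nicardipine itself, and no response to isradipine could change it.

Allocate separate preparations to nicardipine and vehicle, and record a baseline from each. Raise nicardipine in tenfold steps from 1 nM to 10 µM, allowing ten minutes at each step and then filming for five. Give the controls matching solvent additions on the same schedule, so that drift over the session is not mistaken for a drug effect.

Divide each contraction frequency by that preparation's baseline and compare the groups with confidence intervals, treating each animal as a replicate. Word even a flat curve as a finding about nicardipine over this range. Go ahead with the two groups you planned.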